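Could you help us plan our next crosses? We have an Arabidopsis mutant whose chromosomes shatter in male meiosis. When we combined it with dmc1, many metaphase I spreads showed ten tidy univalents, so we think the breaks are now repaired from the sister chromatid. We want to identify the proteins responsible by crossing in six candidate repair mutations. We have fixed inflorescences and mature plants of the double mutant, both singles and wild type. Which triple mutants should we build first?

Confirm repair at anaphase II before building any triple mutants. A broken chromatid can pass for whole in meiosis I, probably because cohesion fastens its pieces to its sister. You could spend a year dissecting a rescue that never happened.

From your fixed material, find about 50 or more anaphase II to early telophase II cells per genotype, across several plants. Exclude metaphase II, when sisters remain attached. Calculate fragmented cells divided by cells scored for each plant, and record fragment numbers and bridges to reveal partial improvement. Compare the double with both singles. Also count seeds per silique, which should approach the low dmc1 value if rescue is complete.

If late fragmentation stays near the dmc1 level, and you can show that breaks still form, proceed with your candidates and score them at that same stage. If nearly every late cell is fragmented, repair remains defective, and your crosses would be investigating a milder phenotype. In either case, start with rad51 or xrcc3 to test whether the improvement requires recombination.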